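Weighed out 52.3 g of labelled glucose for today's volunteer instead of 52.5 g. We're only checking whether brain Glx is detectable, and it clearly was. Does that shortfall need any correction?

No correction is needed. You were short by 0.2 g in 52.5 g, or about 0.4%, and any resulting change in Glx would be far smaller than the measurement noise or the normal differences in glucose absorption between people. Your question was whether brain Glx is detectable, and it was, so the result stands.

All that remains is routine record keeping:

1. Enter 52.3 g as the actual amount, alongside the planned 52.5 g. If your protocol states a dosing tolerance, note it there too.
2. Use 52.3 g if you report the dose per kilogram. For a 70 kg volunteer, for example, that is 0.747 g/kg rather than 0.750 g/kg, and both round to 0.75.
3. Leave the spectra and fitted amplitudes as they are, and keep this volunteer in the dataset.

For the next volunteer, use the same dosing rule and acquisition settings, since you now know that they work. Weighing to within about 1% is ample for this purpose.

If you later move on to comparing Glx between people, put your effort into a consistent fasting period and interval between dose and scan. After oral glucose, Glx labelling builds for an hour or more, so a modest timing difference will matter much more than a few tenths of a gram.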